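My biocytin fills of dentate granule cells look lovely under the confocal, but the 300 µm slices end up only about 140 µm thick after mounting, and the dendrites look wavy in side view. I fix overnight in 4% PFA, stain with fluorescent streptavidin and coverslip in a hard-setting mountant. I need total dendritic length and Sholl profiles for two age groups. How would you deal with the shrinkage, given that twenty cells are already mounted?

I would keep the twenty cells, correct their reconstructions in z, and mount future slices with spacers. Collapse to about half thickness is common with hard-setting mountant and no support.

For the mounted cells:

- Measure each slice's thickness near the cell and multiply the traced z coordinates by 300 divided by that value, about 2.1 here. Account for any refractive index mismatch consistently in both measurements.
- Recalculate length and Sholl profiles from the corrected coordinates. Don't multiply total length by 2.1, since shrinkage in x and y is usually much smaller.
- Smooth z lightly and identically in all tracings, because stretching exaggerates the waviness and inflates length.
- Also analyse the flat xy projections, which are little affected by collapse. An age difference that appears in both analyses is much more convincing.

For new slices, use a roughly 300 µm spacer and a non-setting medium such as ordinary Vectashield, seal the edges, and check your objective's working distance. Imaging a few cells in PBS before mounting them the old way will show how well the correction works. Soaking off existing coverslips risks damage and may not restore thickness.

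Compare shrinkage between ages, and balance both groups across mounting methods. If the twenty are mostly one age, either finish with the old method or collect both groups afresh.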